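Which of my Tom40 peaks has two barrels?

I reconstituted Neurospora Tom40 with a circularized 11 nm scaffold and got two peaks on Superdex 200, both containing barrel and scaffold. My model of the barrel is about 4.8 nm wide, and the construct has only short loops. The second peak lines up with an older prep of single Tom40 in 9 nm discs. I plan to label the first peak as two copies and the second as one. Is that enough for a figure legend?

Best answer: I would provisionally label them the other way around. Bigger-with-more-protein assumes that the disc can grow, but your scaffold is a closed ring. Another barrel gets in by replacing lipid, which can leave a more compact particle.

Subtract 2 nm for the belt and you have a 9 nm bilayer. Your two barrels need 9.6 nm, so expect a tight oval. Estimate the lipids as 2 × (bilayer area − total barrel footprint)/0.6, using nm² and including the pores. You get about 150 with one barrel and 90 with two, and fewer still once the ring deforms.

The match to your older prep only shows similar hydrodynamic size. Two barrels in a large belt can run with one barrel in a small belt. That reference may also have shrunk below its nominal diameter, so check it too.

Evidence for this reversal is narrow, so confirm it before writing the legend. Keep the peaks apart and count pores in cryo-EM class averages. Calibrated densitometry is a useful backup, since copies per disc equal twice the Tom40-to-scaffold molar ratio.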